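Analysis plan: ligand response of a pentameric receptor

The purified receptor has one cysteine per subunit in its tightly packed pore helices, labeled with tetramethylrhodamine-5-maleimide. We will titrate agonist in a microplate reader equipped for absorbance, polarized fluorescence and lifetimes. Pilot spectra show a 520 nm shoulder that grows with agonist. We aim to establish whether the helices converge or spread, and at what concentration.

A quick report that the helices converge could have the motion backward. The shoulder marks stacked dyes, and dyes on such short tethers may be unable to align until the bundle loosens. That mechanism is unproven and the evidence narrow, so A520/A554 will serve only as a state marker, calibrated against known states.

The primary outcome will be anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G set using a reference dye. Each plate will carry receptor labeled at 0.05 and 0.5 dye per subunit, giving mostly one or mostly several dyes per labeled pentamer. Energy transfer between neighboring dyes (homo-FRET) depolarizes emission, so a shrinking difference, r(sparse) − r(heavy), will indicate spreading.

We will accept that interpretation only if sparse anisotropy stays nearly flat and mean lifetimes agree across labeling levels and doses. These checks exclude local effects on the dye and quenching that raises anisotropy.

Anisotropy and absorbance will receive separate sigmoid fits, with midpoints compared against functional data. Anisotropy takes precedence if they disagree. We will not calculate distances.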